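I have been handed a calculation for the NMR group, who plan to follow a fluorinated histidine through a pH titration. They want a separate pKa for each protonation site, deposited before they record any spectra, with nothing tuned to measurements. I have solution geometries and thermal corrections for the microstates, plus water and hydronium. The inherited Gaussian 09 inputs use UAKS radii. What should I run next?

My reflex is IEF-PCM, but it could land two units high, and nothing here absorbs that. These zwitterions and anions leak density beyond the cavity, so I want D-PCM with explicit compensation, probably gaining half a unit or more.

I'll run everything, including water and hydronium, with `M062X/6-311++G** SCRF=(DPCM,Solvent=Water,G03Defaults,Read)`, adding `Radii=UAKS`, `Alpha=1.2`, `Surface=SES` and `ICOMP=4`. Without that final keyword the benefit vanishes, so I'll check that the logs show compensation. A bigger basis would probably hurt. The evidence is slim and side chains stay rough, so ordinary histidine goes through first.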